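Skimming, I'd have taken every antibody-like protein recovered from cultured brain vessel cells for a cell-surface binder. But the cells lay down extracellular matrix, and clones gripping that are collected too. They can even be the majority. Recovering two things together says little until the neighbouring material has been dealt with.

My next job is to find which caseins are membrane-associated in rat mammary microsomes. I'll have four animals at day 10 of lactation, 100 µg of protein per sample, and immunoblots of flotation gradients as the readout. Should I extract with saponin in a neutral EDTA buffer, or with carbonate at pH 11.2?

I too would be judging attachment by what comes back together. My membranes correspond to the cells, and the casein packed inside to the matrix. Any left after extraction would score as bound, so I could wrongly put β-casein on the membrane.

Carbonate does leave some, even with saponin, DTT and 1 M KCl, and part of it floats, perhaps through surviving aggregates or trapping in vesicles. Matrix binders can be subtracted beforehand, whereas my neighbour has to be dispersed.

So I'll take the neutral buffer, which dissociates casein micelles: 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. After 30 minutes at 4°C, I'll pellet, wash and float the membranes, expecting β-casein to be gone and some αs1-casein to remain.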